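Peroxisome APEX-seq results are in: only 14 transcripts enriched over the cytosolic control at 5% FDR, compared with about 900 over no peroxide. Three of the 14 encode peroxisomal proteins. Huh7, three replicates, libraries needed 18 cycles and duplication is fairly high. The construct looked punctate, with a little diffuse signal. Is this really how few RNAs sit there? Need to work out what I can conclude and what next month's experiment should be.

Not necessarily. You have 14 candidates, but this experiment can't show that the list is complete. A small set is plausible, since peroxisomal matrix proteins are generally imported after translation, and three peroxisomal hits are encouraging. The 900 mostly reflect general labeling, so the cytosolic comparison is the one to trust.

The likeliest limits are cytosolic background, which diffuse enzyme worsens, and low library complexity. Check unique fragment counts and replicate agreement, then test whether peroxisomal genes shift upward as a set in the ranked results. Consistent but small shifts suggest poor contrast, whereas large, noisy ones suggest too little material. Deeper sequencing won't fix either.

Next month, first confirm colocalization with PEX14 and that APEX2 faces the cytosol, since a matrix-targeted enzyme would largely miss surface RNAs. Lower expression until the diffuse signal fades, and match the cytosolic control to it. If you used 0.5 mM probe, which limits RNA yield, pilot 5 mM biotin-aniline (biotin-phenol loses specificity at that dose). Keep it if qPCR in your Huh7 cells shows better recovery without losing enrichment, though more RNA needn't mean more hits. Then use three to four times the material, four replicates and UMI libraries. Add a puromycin arm to test translation dependence and, if affordable, an ER or outer mitochondrial membrane bait to identify signal from neighbors.

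Meanwhile, run smFISH with a peroxisome marker on the three peroxisomal hits, two others and a negative control. If they validate and better libraries still give a short list, you can reasonably conclude that few RNAs are strongly enriched there.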